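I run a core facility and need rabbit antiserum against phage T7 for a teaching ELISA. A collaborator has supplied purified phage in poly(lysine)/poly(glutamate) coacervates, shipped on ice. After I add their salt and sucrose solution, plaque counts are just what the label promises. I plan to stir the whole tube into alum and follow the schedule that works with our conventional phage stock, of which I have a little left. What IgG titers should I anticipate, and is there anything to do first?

Using the whole tube means that both polypeptides go onto the alum with your phage. Anticipate weaker IgG than your conventional stock gives. Plaques show that T7 can infect bacteria, but leftover chains could still coat capsid epitopes or compete for the adjuvant. I would not expect a bonus from poly(lysine). The evidence is slim and comes from a different nonenveloped virus, so check how well it applies.

First, look for droplets at injection concentration and measure antigen in each phase. Next, use existing anti-T7 antibody to compare solution binding at equal capsid concentrations. Then centrifuge each alum mixture and find the bound fraction, 1 − (supernatant antigen / total antigen). Spin a tube without alum too, because droplets can mimic adsorption.

The deciding test is a small, dose-matched immunization. Compare the shipped phage with conventional stock in buffer, in release solution, and in release solution plus polymers, and include polymers alone. Titrate IgG on native T7. If the shipment underperforms, polymer removal before adsorption is worth trying, though only another antibody measurement can show that it helps.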